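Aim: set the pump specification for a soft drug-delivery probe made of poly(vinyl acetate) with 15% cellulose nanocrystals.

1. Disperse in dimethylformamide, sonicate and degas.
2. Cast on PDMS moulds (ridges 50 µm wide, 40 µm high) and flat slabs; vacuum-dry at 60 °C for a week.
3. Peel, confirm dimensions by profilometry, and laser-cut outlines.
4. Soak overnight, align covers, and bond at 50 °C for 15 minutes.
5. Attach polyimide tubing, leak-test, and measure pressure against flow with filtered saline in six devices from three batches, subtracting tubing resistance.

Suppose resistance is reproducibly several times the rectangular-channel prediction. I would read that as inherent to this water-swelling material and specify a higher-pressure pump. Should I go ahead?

Pressure against flow tells me how restricted the finished channel is, but not why. For a nearly square channel, resistance scales roughly with the inverse fourth power of size, so a fourfold excess needs only about a 30% reduction in both width and height. I need to ask which steps could produce that.

Swelling is a candidate, but if the body and cover are the same material and swell freely and evenly, the channel should enlarge along with them. Narrowing would require constrained or uneven swelling, which is possible but not demonstrated. Debris and tubing seem less likely, since the saline is filtered and tubing resistance is subtracted. Bubbles or badly seated connections would probably vary between devices, and leaks would lower the apparent resistance.

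The bonding step worries me more. Soaking plasticises poly(vinyl acetate), bringing its glass transition down to roughly room temperature, and weakens the nanocrystal network that stiffens it. At 50 °C, the same polymer flow that seals the cover could let the roof sag or the walls creep inward. Profilometry was done before soaking and bonding, so the prediction uses dimensions that may no longer exist. A partly collapsed channel would pass the leak test, and identical bonding would reproduce it across all three batches. I would therefore expect the same result even if swelling contributed nothing. A stronger pump could then mask a fixable defect while loading a soft seam more heavily.

I would hold off on the pump specification and make one check: image hydrated cross-sections of bonded channels beside soaked, unbonded ones, and recalculate resistance from the measured openings. If narrowing appears only after bonding, that step needs correcting first. If soaking alone accounts for it, your reading is supported. I am confident the present data cannot separate these causes, and moderately confident that bonding is the larger one.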